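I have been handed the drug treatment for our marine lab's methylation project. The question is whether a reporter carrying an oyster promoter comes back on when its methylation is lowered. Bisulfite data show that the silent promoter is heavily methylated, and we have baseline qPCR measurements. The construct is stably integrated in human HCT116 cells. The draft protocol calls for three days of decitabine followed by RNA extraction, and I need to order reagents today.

Is there any reason to doubt the drug? There would be if I were dosing marine invertebrate embryos. In those, cytidine analogs can stop cleavage or derail development while barely changing methylation, and success in one species says little about its relatives. I would then screen several compounds, including zebularine and GSK-3484862, and size the experiment around whatever loss I measured.

Here, though, only the promoter comes from an oyster. The cells that take up the drug, activate it and incorporate it into DNA are human, as is the DNMT1 it traps. Decitabine is well established in HCT116, so I am using it in a system where it is known to work. The draft can stand.

I will seed the cells sparsely enough to keep them dividing, use our usual dose, and replace the drug daily because it degrades in medium. Each independent culture gets a matched solvent control. At harvest I will record viability and split the sample for promoter bisulfite sequencing and reporter qPCR. I am ordering the decitabine.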